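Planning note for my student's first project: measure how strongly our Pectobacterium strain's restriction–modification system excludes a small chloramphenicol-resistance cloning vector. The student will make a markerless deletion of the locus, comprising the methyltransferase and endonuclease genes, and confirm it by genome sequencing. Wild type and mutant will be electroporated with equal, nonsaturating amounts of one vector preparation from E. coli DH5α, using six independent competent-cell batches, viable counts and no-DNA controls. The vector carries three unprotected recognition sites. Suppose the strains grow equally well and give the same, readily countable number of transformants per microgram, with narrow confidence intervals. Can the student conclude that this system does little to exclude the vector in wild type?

We can first clear away the usual reasons for a false null. The vector has three unprotected sites, so it is a potential substrate. The DNA is nonsaturating and the colonies are countable, so we have neither a ceiling nor a floor. One preparation, six batches, viable counts and no-DNA controls cover DNA quality, batch variation, survival and background resistance, while sequencing excludes unintended mutations. We can trust that deleting the locus leaves transformation essentially unchanged.

To turn that into a statement about wild type, we need the mutant to represent the same cell without restriction. But we have also removed the methyltransferase, and with it a methylation pattern across the chromosome. That can alter expression of envelope genes, prophages or other defenses without changing sequence or growth. If it induces another barrier, the mutant could exclude the vector by a different route while the endonuclease does the job in wild type.

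Such compensation would have to be similar in size to the lost restriction, so the tight agreement favors the simpler reading of a weak or silent system. Still, an active system facing three unprotected sites would usually leave a clear effect, and our only evidence against one comes from a recipient whose regulation we may have changed. We can avoid that dependence using material the experiment already supplies.

We would recover the vector from wild-type and mutant transformants, then electroporate equal amounts of each into wild type. The recipient is now identical, and the preparations should differ essentially in this system's protective methylation. Similar yields would indicate little restriction, whereas a large advantage for the wild-type preparation would reveal a barrier that the deletion comparison concealed.

For now, the student can conclude that deletion has little net effect. Weak exclusion in wild type is the likelier explanation, but we would run that one comparison before claiming it.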